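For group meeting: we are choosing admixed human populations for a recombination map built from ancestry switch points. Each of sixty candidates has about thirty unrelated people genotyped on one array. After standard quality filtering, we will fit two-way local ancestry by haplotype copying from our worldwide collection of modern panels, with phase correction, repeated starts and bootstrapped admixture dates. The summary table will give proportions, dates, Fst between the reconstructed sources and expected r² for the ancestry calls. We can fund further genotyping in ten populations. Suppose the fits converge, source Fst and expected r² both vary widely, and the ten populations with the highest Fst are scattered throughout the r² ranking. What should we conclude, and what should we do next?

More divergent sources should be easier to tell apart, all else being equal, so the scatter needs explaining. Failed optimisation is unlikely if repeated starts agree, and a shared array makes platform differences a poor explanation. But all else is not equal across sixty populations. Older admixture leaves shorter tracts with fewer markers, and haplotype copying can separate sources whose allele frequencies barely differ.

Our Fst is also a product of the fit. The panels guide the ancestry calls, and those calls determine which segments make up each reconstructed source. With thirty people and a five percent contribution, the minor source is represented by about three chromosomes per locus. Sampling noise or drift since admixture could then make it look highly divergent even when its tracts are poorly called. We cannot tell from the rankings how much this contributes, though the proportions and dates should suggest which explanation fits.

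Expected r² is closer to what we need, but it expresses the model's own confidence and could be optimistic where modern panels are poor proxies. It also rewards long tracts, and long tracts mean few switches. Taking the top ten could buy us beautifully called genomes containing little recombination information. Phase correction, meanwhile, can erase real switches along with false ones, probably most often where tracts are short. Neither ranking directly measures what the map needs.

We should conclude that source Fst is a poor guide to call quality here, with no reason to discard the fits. A better guide has to follow the route by which information reaches the calls. Can our donors see the difference between the two sources? A copying model recognises a switch when the preferred panels change. Two ancestries could be far apart, yet with each panel equally distant from both there would be little change to detect. Nothing in our table measures this, and simulating mixtures of panel haplotypes would assume the good match that is in doubt.

We will therefore add a column for panel contrast. For each fit with enough minor ancestry to reconstruct, we will take every panel's Fst to each source and average the squared differences, scaled by that panel's mean distance. Where source Fst is high but contrast and r² are low, unsuitable donors become the leading suspect, and the fitted date deserves less trust too.

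With no natural cutoff, we will use contrast as a rough ranking alongside r². Among candidates strong on both, the ten with the greatest expected switch yield get the money.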